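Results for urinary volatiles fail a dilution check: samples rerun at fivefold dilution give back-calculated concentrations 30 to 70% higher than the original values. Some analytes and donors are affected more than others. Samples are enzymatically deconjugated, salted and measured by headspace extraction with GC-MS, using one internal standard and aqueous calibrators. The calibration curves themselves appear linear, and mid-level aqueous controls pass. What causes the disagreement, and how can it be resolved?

The likeliest cause is matrix suppression: urine holds back volatiles or competes for the extraction coating, and dilution relieves this. Aqueous controls cannot reveal it, and one internal standard cannot correct every analyte.

Run several donors neat and diluted 2, 5, 10 and 20 times, spiked and unspiked. Dilute after hydrolysis, keeping vial volume, salt, pH and internal standard constant.

- If spike recovery improves with dilution, work where corrected concentrations plateau.
- If shorter extraction improves agreement, the coating is overloaded, so keep it short.
- If neat responses exceed the top calibrator, they may be saturating, so dilute into range. Check every analyte, since snail enzyme treatment can raise even some with no conjugation site.
- If the discrepancy appears only when diluting before hydrolysis, urine is inhibiting the enzyme. Dilute first or add more.

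Also subtract an enzyme blank, since dilution factors multiply background. If dilution costs too much sensitivity, use matched labeled standards or standard addition. Treat the original values as probable underestimates.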